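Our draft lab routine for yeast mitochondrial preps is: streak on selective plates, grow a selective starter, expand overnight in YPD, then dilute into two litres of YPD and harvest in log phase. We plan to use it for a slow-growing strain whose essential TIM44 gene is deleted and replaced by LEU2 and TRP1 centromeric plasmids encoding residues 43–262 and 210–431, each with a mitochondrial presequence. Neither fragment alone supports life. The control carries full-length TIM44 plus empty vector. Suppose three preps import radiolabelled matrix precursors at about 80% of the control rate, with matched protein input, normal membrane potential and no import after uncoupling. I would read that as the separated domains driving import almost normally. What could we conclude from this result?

Matched protein, normal membrane potential and loss of import after uncoupling tell me that this is real import into comparably energised mitochondria. Provided the rates come from the linear phase, I can accept the 80%. What I still need to know is which form of Tim44 is doing the work.

My first thought is plasmid loss during two rounds in YPD. But neither fragment supports life alone, so cells that lose either plasmid stop contributing. The control must likewise keep its TIM44 plasmid, and losing the empty vector is harmless.

That argument holds only while the fragments remain separate, though. They share residues 210–262, which is 53 codons, or about 160 base pairs of identical DNA unless one copy was recoded. That is ample for homologous recombination in yeast. Exchange there would join the presequence and N-terminal portion to the C-terminal portion, rebuilding a correctly targeted, full-length Tim44.

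Would such a rare event matter? The split strain grows slowly, so a recombinant should have a large advantage, while the control has nothing comparable to gain. Going from one cell to a two-litre harvest takes roughly 35 doublings. If recombinants grew 50% faster, they would gain about a thousandfold over just 20 of those doublings. An early event, or one already in the stock, could therefore supply much of the prep. Selective medium would not reliably prevent this, since a recombinant can keep both markers. Three preps do not exclude it either, because they face the same selection and may share a stock.

Near-normal import with normal potential is just what I would expect from such a takeover. It also sits a little awkwardly with the slow growth, although a modest import defect could cause that. I have no evidence that recombination has happened, but the listed controls cannot detect it.

So for now I can conclude only that mitochondria from these cultures import at about 80% of the control rate. Before crediting the separated domains, I would immunoblot those same preps with antibodies that detect both fragments, alongside a dilution series of control mitochondria. Both fragments with negligible full-length protein would support my reading for these precursors, whereas appreciable full-length Tim44 would leave the domains' own activity undetermined.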